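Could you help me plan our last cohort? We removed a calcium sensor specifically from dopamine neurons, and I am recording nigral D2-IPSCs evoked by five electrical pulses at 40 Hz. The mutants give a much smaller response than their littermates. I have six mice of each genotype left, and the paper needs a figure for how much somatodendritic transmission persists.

Compare the genotypes while both are in UK14,304. This α2 agonist suppresses norepinephrine axons, which your pulses also recruit. They add little to a control D2-IPSC but may provide half of a mutant's, inflating the plain ratio.

After a steady baseline, perfuse 1 µM for about eight minutes and average three settled peaks. Then change to 1 µM idazoxan for as long again, looking for recovery to exclude rundown. From per-mouse averages in the agonist, calculate 100 × mutant / control, and present this drug-resistant percentage next to the baseline one.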